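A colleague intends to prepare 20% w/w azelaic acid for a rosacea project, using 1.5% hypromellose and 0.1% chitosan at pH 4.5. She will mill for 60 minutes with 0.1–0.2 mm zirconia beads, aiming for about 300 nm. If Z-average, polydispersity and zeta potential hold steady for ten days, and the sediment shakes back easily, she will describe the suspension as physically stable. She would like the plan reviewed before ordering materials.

Taking steady readings as proof of stability is customary, but all of these can pass while micron-sized needles are present. The sizer reports mainly the abundant nanoparticles. At her target size, this suspension usually contains needles as soon as it is milled, and coarser batches also become vulnerable when kept warm.

The essential addition is optical microscopy on day zero and after ten days in sealed vials at room temperature and 40 °C. She should redisperse each sample and inspect a thin, undiluted, sealed film at 200× and 500×, using unmilled material and her first images to recognise leftover crystals. Needles over 2 µm disqualify the batch.

She should also switch to 0.45–0.55 mm polystyrene beads, running 240 minutes at 4000 rpm with constant cooling, in 3.0% hypromellose and 0.3% chitosan. Extra hypromellose alone will not rescue zirconia at this loading. The gentler process gives coarser particles and holds needles off for ten days at room temperature, though failures still occur at 40 °C. I would approve the plan with both changes.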